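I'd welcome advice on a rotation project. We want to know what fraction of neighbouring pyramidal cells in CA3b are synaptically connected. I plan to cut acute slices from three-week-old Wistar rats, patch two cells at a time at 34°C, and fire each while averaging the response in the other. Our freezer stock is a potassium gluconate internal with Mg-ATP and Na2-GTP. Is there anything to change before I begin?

Yes, make a fresh internal that omits both Mg-ATP and Na2-GTP. You need no replacement ions. In rat CA3 slices, the usual recipe hides most connections between pyramidal cells, even when recordings look excellent. Your freezer stock would show under 1% of pairs as connected, whereas you can expect about 4% without the nucleotides. Plan on hundreds of pairs, and watch for responses gradually running down, which this solution can cause. Recovery appears to be incomplete, so divide connections found by pairs tested and present that fraction as a lower bound.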